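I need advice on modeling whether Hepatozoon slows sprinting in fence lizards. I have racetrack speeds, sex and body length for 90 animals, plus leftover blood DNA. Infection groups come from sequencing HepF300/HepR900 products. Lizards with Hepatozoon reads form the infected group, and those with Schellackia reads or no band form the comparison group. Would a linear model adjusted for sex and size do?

It would, but repair the comparison group first. Your primers amplify Schellackia preferentially in mixed infections, so those lizards may also have Hepatozoon, however tidy their traces look. Misplacing them could distort the speed difference.

Mark their Hepatozoon status as unknown and run hemogregarine-specific PCR on the leftover DNA. Move verified positives into the infected group, and return only molecular negatives to the comparison group. Then fit your model, placing any unresolved animals in each group in turn. Few mixed infections underpin this warning, but sequencing known mixtures will test it in your lab.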